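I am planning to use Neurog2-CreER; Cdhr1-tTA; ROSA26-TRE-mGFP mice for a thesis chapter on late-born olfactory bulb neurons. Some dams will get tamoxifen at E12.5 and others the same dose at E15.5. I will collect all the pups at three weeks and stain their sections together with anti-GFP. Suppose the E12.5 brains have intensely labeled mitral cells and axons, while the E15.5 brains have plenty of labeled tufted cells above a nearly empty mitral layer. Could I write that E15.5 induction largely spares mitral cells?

Your E12.5 litters are the important detail. They carry the same reporter and drivers, go through the same staining, and would show mitral cells intensely. With that result, yes, you could write it.

An empty layer is ambiguous when you have never seen your reporter label its cells well. The cells may have escaped recombination, or they may have recombined without becoming visible. TRE-tdTomato-sypGFP, for example, is bright in accessory bulb neurons but faint in main bulb mitral cells, so it makes a mixed early-born population look accessory-specific. It does so in every litter, and extra animals never expose the mistake. Someone in that position needs to repeat the induction with a reporter that displays mitral cells.

Your design already answers the objection, since E12.5 is when these drivers tag mitral cells abundantly. Go ahead with an ordinary comparison:

1. Keep the dose, collection age, fixation and section thickness the same in both groups.
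2. Include sections from both groups in every staining run.
3. Image matched levels along the bulb with the same acquisition settings.
4. Identify mitral cells by their large cell bodies and their position in the mitral layer, using a counterstain to find the layer. Step through optical sections wherever bright fibers crowd the view.
5. Count labeled mitral cells per millimeter of layer, and summarize by animal, drawing on several litters.
6. Show the two induction times side by side, so that readers can see what tagged mitral cells look like in your hands.

Report the occasional labeled mitral cell along with everything else, as your word "largely" allows. If the sections look as you describe, skip any additional reporter cross and state that E15.5 induction largely spares mitral cells.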